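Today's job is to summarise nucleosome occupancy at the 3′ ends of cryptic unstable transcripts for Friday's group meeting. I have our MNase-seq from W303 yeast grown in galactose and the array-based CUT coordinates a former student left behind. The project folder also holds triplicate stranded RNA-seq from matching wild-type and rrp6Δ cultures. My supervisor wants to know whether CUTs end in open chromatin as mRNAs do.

A CUT must accumulate without Rrp6, so I'll check that for each inherited entry first. Even a minority of stable transcripts could lend their 3′ dip to the whole average. After normalising per ten million mapped reads and averaging replicates, I'll compute (mutant + 1)/(wild type + 1) per base and confirm entries that stay around twofold or higher. Faint failures remain undecided. Then I'll plot the full, confirmed and unconfirmed sets separately. If the dip sits mainly in the unconfirmed set, I can't call it a CUT feature.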